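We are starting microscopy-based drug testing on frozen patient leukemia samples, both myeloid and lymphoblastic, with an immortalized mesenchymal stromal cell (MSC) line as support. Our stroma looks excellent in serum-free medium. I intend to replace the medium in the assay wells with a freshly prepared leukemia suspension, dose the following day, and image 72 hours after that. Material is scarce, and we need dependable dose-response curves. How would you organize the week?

The main change I would make is to deliver the leukemia cells in MSC-conditioned medium. In fresh medium they can peel even excellent stroma into clumps, which ruins automated counts and potency estimates.

1. Start extra MSC dishes six days before thawing. Three days before thawing, at roughly 70% confluence, rinse with PBS and change to your serum-free medium.
2. Seed washed MSC into assay plates in fresh serum-free medium the day before thawing.
3. On the day, harvest and centrifuge the dish medium. Suspend the leukemia cells in it at once, undiluted.
4. Skip the medium replacement. Gently add suspension equal to half the volume already present, so that it forms one third of the total.
5. Dose and image as you intended, checking cocultures for holes and clumps both times. Repeat strongly detached screens.

Do this for every sample, since detachment is unpredictable. How much it helps is not well established, so compare both media on several samples. With intact layers, viability and potency should agree within your usual repeat variation.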